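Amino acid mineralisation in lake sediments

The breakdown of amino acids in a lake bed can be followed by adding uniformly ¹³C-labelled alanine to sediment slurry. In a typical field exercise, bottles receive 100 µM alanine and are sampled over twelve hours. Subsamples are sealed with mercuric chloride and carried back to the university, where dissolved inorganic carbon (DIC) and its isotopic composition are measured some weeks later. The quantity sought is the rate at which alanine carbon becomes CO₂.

Plotting these readings directly assumes that respiration ended when the poison was added. Cells sometimes survive even heavy dosing, possibly because sulfide and organic matter bind mercury, though the cause is unsettled. Respiring just a tenth of this alanine during storage would add 30 µM labelled DIC. A separate record of consumption is therefore needed.

1. Split every withdrawal, including the one at time zero. Seal 3 ml with at least 50 µl of saturated mercuric chloride, observing hazardous-waste rules, and immediately freeze 2 ml unpoisoned at −20 °C or below.
2. Determine labelled alanine in the frozen portions by gas chromatography–mass spectrometry.
3. Acidify and analyse the sealed portions. Excess ¹³C equals DIC concentration multiplied by the rise in ¹³C atom fraction above natural abundance.
4. Multiply the labelled alanine lost since time zero by three, its number of labelled carbons. Reject and report any vial whose excess surpasses this figure by more than the combined measurement error.
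5. Fit the rate to the remaining vials.

Because some carbon enters biomass and fermentation products, sound vials usually fall below the limit, and slight inflation may go unnoticed.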